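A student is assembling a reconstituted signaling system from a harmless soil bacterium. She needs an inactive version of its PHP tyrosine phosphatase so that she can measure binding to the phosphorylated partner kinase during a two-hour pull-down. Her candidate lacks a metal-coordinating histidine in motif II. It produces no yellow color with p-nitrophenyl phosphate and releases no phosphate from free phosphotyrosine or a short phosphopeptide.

1. The usual approach accepts these blank readings as proof of inactivity, although none involves the real substrate. What could go wrong?

Such a mutant may still strip phosphate from the intact kinase, even matching wild type over a long incubation. She could unknowingly measure binding to dephosphorylated protein. Three artificial substrates can all share this blind spot.

2. Which measurement would qualify her reagent?

She should expose the phosphorylated kinase to the mutant for at least two hours under conditions where wild type works, alongside wild-type, EDTA, and enzyme-free controls. After immunoblotting, she divides each phosphotyrosine-to-total-kinase ratio by the enzyme-free ratio. A suitable mutant gives a value close to one.

3. What should she use if the signal falls?

Replacing the catalytic arginine in motif III with alanine is the best next choice, provided the protein folds and passes the same test. Little is known about how often substrates disagree in this way, so each candidate needs its own check.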